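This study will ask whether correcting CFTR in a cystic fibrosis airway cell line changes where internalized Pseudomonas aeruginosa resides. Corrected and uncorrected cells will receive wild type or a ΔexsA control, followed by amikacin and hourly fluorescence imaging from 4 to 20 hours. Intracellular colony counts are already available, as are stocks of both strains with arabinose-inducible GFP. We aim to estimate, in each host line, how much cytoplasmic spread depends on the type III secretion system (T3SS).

Bacterial location in these images can depend on the label itself. Arabinose induction of the GFP plasmid can curb wild-type secretion and spread, whereas ΔexsA remains in vacuoles regardless. Using both existing stocks would therefore risk underestimating the T3SS contribution.

The primary analysis will compare uninduced wild type carrying only a T3SS-promoter GFP reporter against inducible ΔexsA, which cannot activate that reporter. The mutant alone will receive 1% L-arabinose, half an hour after amikacin.

For each line, time point and replicate, we will calculate the fraction of invaded, propidium iodide-excluding cells that show cytoplasmic spread, then subtract the mutant fraction from the wild-type fraction. Intensity will not be compared between promoters.

Wild-type estimates will be reported as applying to T3SS-expressing bacteria, because the reporter undercounts the vacuolar population. Inside/outside antibody staining of parallel fixed wells will supply the complete distribution.

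The induction bias has been characterized in just one background and construct. A pilot will therefore measure wild-type spread under each label in both host lines, and no borrowed correction factor will be applied.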